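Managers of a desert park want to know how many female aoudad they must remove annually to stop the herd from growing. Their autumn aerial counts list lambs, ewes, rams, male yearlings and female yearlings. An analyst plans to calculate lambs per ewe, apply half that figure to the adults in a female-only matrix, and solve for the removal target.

Question 1. Why might the target be too low?

Observers often record an unknown, varying share of both yearling sexes as ewes, despite separate columns. This understates recruitment and growth.

Question 2. Which ratio avoids that error?

Use R = lambs / (ewes + all yearlings), because swapping those labels cannot change it.

Question 3. How should the model apply it?

Calculate female lambs as 0.5 × R × (adult females + 2 × yearling females), all at one census. The doubling restores the omitted yearling males, assuming both sexes are encountered equally. It does not imply breeding.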